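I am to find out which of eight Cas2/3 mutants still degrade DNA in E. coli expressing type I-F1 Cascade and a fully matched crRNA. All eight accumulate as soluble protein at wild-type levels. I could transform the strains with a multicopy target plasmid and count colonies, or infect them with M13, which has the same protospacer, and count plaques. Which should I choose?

Poor expression is the usual worry with mutants, but the protein levels dispose of that. What bothers me is that I would be damaging one component and recording only whether the invader succeeds. If something else can stop it, the damage will seem harmless. Aphids can grow equally poorly on plants infected with intact or gene-deleted virus, apparently poisoned in one case and deterred from feeding in the other, so weighing them hides the gene's effect.

My second source of protection is Cascade, which binds the target in every strain. In type I-F1 it can suppress M13 plaques with no Cas2/3 at all. Equal protection would therefore be no evidence of activity, and I might pass eight dead enzymes as functional.

I'll use transformation, adding a Cascade-only strain because Cascade partly interferes with plasmids too. For each strain I'll divide non-target by target colonies per microgram, in at least three independent experiments. Provided that wild type exceeds Cascade alone by clearly more than the scatter, I'll credit each mutant only with its excess over that baseline.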